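A large circular plasmid sits in the well of a pulsed-field gel until an enzyme opens it. Once freed, it may stop exactly where a linear plasmid of similar length already runs, and the microbiologist counts one instead of two. Sequence-specific probes separate them. Any measurement of size alone can conceal differences in this way.

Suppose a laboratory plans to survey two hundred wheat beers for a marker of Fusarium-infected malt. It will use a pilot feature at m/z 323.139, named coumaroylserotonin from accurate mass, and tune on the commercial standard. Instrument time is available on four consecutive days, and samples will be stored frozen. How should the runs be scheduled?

The whole timetable depends on a size having only one owner, when it may have several and the familiar one tends to be assumed. Precursor mass is the gel band here, and fragmentation is the probe. If the wheat compound is an isomer, four days could yield only false negatives.

There is reason to suspect this. In beer from F. culmorum-infected barley malt, the feature rises with serotonin and spectrally resembles coumaroylserotonin, but gives cinnamoyl at 131.050 instead of 147.044. Its extra oxygen lies on the amine half. Wheat may differ, so reserve the first day for reading the acyl ion in an infected extract and spiking in the standard. Use 323.1 → 131.05 if cinnamoyl appears, or 323.1 → 147.04 if both coumaroyl and retention match, and only then queue the survey.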